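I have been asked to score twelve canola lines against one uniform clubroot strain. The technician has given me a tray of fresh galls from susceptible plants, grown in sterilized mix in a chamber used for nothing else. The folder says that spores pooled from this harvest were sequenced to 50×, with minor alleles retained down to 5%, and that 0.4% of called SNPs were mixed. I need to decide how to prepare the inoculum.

A hasty plan would treat these galls as mixed and lose over five weeks purifying them. Field-derived galls often do hold several genotypes. For those, I would raise each isolate from all the spores in one intact, washed host cell, which usually gives a nearly pure isolate and establishes far more reliably than one spore. I would then verify it. But this very harvest already meets the standard of about 1% mixed SNPs or less, so nothing needs separating. I will extract spores from the pooled galls and inoculate as usual.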